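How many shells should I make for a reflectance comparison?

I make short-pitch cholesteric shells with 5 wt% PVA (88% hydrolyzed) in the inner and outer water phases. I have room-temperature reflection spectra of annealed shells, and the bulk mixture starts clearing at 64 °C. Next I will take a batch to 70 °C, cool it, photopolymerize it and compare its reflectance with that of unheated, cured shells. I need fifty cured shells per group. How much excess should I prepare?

Change the PVA before choosing a batch size, because extra shells may simply give you extra debris. With 5 wt% of an 80–89% hydrolyzed grade, shells can look fine at 70 °C and then burst within seconds of returning to the cholesteric phase. Longer chains do not fix this.

1. Confirm the clearing onset using the complete mixture, including monomer and initiator.
2. Prepare both aqueous phases with 5 wt% PVA that is at least 98% hydrolyzed, dissolving it at about 90–95 °C. A 99+% grade of 85–124 kg/mol keeps anchoring tangential up to clearing. A 98% grade of 13–23 kg/mol also protects the shells, but allows a few focal conic domains on their thin side.
3. Make and anneal both groups in the cholesteric phase with that same grade, so that the stabilizer does not confound your comparison.
4. Count a small sample and run your full thermal program, approaching clearing at about 0.3 K/min.
5. Start filming between crossed polarizers before cooling. Birefringence that rises evenly is a good sign, whereas isolated bright islands warn of rupture. If shells burst, raise the hydrolysis before adjusting the ramp.
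6. Count again after cooling and after curing. Divide fifty by the fraction that survives everything, and add a handling margin to get your starting number.

Do run that pilot, since the survival evidence is qualitative and limited to one family of short-pitch mixtures. Rupture may be milder with other liquid crystals or 1 wt% PVA.

Expect the heated group to return with an irregular fan texture and randomly oriented helices. This reorganizes very slowly, so keep the delay before curing consistent. Your uniformly reflecting reference shells should never be cleared, even during production.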